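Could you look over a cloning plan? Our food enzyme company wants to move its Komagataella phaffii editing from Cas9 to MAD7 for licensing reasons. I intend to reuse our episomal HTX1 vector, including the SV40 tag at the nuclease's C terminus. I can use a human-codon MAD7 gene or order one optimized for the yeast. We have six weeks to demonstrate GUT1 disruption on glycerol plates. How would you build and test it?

Change the nuclear localization signal along with the nuclease. Keeping SV40 on human-codon MAD7 typically leaves just a few percent of transformants disrupted at GUT1, while the signal from the yeast's Set7 protein takes that past half. Set7 might limit nuclear MAD7 to an amount the cells can bear, or SV40 might be hidden on MAD7 or hamper the enzyme, and neither account has the edge. Here is how I would spend the six weeks.

Start by assembling the human-codon gene with one C-terminal Set7 signal and no SV40. Skip the yeast-optimized order for now, as such a gene can give scarce transformants and no knockouts with Set7. Even human-codon versions vary up to about fourfold, so record which you use.

Next, pick two or more GUT1 targets beside TTTN protospacer adjacent motifs. Spacers of 21 nucleotides in the first quarter of the gene are a workable choice. CTTN sites yield almost nothing here, and some TTTN guides are duds too. Include a validated guide if you can obtain one.

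Electroporate 100 ng of each circular plasmid. Grow about 40 transformants per construct in rich medium, then stamp them onto buffered minimal plates with 1% glycerol. After 48 hours at 28 °C, divide the poor growers by the total stamped to get the disruption frequency.

Should mutants or colonies be scarce, run your Cas9 vector with a GUT1 guide as a control, and try a different MAD7 coding sequence with each signal. Both belong in that test because SV40 can come out ahead on a host-optimized gene.

Sequence any clone you mean to keep, since in-frame changes turn up in roughly a third of MAD7-edited genes. Warn your team that later targets will often edit much less efficiently.

Your first order should be the Set7 tagging primers and two TTTN guides.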